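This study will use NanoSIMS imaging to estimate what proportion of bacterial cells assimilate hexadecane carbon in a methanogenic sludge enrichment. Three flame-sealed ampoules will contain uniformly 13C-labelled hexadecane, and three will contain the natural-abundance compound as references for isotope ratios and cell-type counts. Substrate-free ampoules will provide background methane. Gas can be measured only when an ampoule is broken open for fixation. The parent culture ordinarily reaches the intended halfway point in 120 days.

Sampling will follow separate calendars. One reference ampoule will be opened on each of days 108, 120 and 138. One labelled ampoule will be opened on each of days 126, 168 and 204, covering outcomes from no delay to 1.7 times the normal duration. We accept the loss of same-day replication because degradation of fully labelled hexadecane can lag by many weeks, well beyond what kinetic fractionation predicts. Fixing all cells on day 120 could make degraders that have yet to start appear uninvolved.

Comparisons will be assigned by conversion before imaging. At each opening, background-corrected moles of methane will be divided by 12.25 times the initial moles of hexadecane. The primary analysis will use the labelled ampoule nearest 0.5 and the reference closest to it in conversion, irrespective of incubation time. Ampoules near completion will be reported separately, since their enriched cells may include cross-feeders.

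The schedule is provisional, as support for the lag is limited and its mechanism unknown. We will plot conversion against time for both substrates and base subsequent runs on those plots.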